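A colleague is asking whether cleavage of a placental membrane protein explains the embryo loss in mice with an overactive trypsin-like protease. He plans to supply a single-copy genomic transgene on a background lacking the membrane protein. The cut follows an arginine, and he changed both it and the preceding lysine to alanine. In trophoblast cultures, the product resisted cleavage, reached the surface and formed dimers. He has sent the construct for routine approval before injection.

Please restore the lysine and make the mapped arginine a glutamine. The second substitution may buy little resistance while leaving embryos effectively without this protein, so their deaths would masquerade as failed rescue. Your culture results cannot exclude that.

Before introducing protease overactivity, compare the transgene-only animals with wild types and both the substrate and protease knockouts, measuring survival, placental histology and transport. Reject a line resembling the substrate knockout. One resembling the protease knockout suggests that cleavage is normally needed. Evidence for the single change is limited, so it needs this check too.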